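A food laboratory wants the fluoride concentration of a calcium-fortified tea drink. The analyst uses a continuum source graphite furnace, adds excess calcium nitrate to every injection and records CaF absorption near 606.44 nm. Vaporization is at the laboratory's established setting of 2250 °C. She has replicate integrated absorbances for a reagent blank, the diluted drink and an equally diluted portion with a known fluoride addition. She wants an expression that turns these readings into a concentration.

The signal in molecular absorption comes from the share of fluorine that enters the molecule being observed. When that molecule is GaF, strong heating can reduce the share, probably because atomized calcium diverts fluorine into CaF. Heat also strengthens phosphate absorption at the GaF line. That is why GaF measurements on such samples are made near 1300 °C, just hot enough for efficient formation.

Here the observed molecule is CaF. Calcium is the reagent, and getting it into the gas phase creates the signal. The GaF temperatures do not apply, and cooling to 1300 °C would largely remove the absorption she needs. She should keep her established program and use the ordinary calculation, which follows in five steps.

1. Let c be the fluoride concentration in the diluted drink, and let k be the integrated absorbance per unit concentration in that matrix. With a linear response and properly corrected background, A_sample = A_blank + kc.

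2. The spiked portion has the same dilution, calcium dose and furnace program, so it shares the same k. Therefore A_spiked = A_blank + k(c + c_added), where c_added is the added concentration in the measured solution.

3. Subtracting the first equation from the second gives k = (A_spiked − A_sample)/c_added. Any proportional effect of the drink on CaF formation, including that of its own calcium, is contained in this measured slope.

4. Substituting for k gives c = c_added × (A_sample − A_blank)/(A_spiked − A_sample).

5. Multiplying c by the dilution factor gives the concentration in the original drink, provided its fluorine is present as fluoride.

The assumptions call only for routine checks. Both readings must lie within the linear range of her CaF procedure, repeated blanks should be stable, and the spectra should be free of uncorrected overlap. She can then insert her mean absorbances and report the result obtained at 2250 °C.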